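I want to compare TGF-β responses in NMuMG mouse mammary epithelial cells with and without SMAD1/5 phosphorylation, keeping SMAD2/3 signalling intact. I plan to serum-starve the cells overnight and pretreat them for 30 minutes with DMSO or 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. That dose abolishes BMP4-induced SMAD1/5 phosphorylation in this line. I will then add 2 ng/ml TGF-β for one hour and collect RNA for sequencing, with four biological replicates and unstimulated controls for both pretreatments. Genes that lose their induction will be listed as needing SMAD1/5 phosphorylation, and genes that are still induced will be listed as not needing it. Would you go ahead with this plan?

One hour of stimulation suits direct transcriptional responses, because SMAD1/5 phosphorylation by TGF-β is early and transient. Later targets will be missed, which limits the scope without spoiling the comparison. LDN-193189 may also lower basal expression by blocking autocrine BMP signalling, but the unstimulated controls allow induction to be measured within each pretreatment, and four replicates should resolve substantial changes.

The dose, however, was validated with a different ligand. BMP4 signals mainly through ALK3 and ALK6, whereas TGF-β reaches SMAD1/5 through ALK5, which can activate ALK2 in the same receptor complex. LDN-193189 inhibits ALK2, so substantial suppression is likely, but abolishing the BMP4 response does not establish that this route is fully closed. Any phosphorylation that escapes, including any performed directly by ALK5, could sustain sensitive genes. Those genes would then be wrongly listed as not needing SMAD1/5 phosphorylation.

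The opposite error is also credible. LDN-193189 inhibits BMP receptors at low nanomolar concentrations, but its selectivity narrows towards 1 µM, where it can partly inhibit ALK5 and other kinases. Reduced ALK5 activity would weaken SMAD2/3 signalling, so ordinary SMAD2/3 targets could lose induction and be listed as dependent. Raising the dose to guarantee one condition therefore endangers the other. Neither replication nor the unstimulated controls would expose these errors, since both would recur consistently in the stimulated, inhibited samples.

I would hold the sequencing until a short inhibitor titration has been run with 2 ng/ml TGF-β under the same starvation conditions, blotting for phosphorylated SMAD1/5, SMAD2 and SMAD3 at 30 and 60 minutes. The experiment should use the lowest dose that brings the first to background while preserving the other two. If no dose does both, SMAD1/5 depletion should replace the drug, with the lists then describing a need for those proteins. I am confident that the BMP4 result alone cannot justify the two lists, although the pilot may well find a usable dose.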